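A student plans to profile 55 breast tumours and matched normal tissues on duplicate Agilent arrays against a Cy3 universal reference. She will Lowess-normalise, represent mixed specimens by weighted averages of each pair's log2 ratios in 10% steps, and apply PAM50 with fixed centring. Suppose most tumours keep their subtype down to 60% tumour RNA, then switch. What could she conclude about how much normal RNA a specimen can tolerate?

Her conclusion depends on whether the computed mixtures behave like real ones. One worry is that cancer and stromal cells yield different amounts of RNA, so expression needn't follow cell numbers. That would matter if she translated her threshold into histological cellularity, but her fractions are fractions of RNA, and transcripts from pooled RNA add approximately linearly within the array's working range.

The larger problem is that they add on the linear scale, while she is averaging log2 ratios, which gives a geometric mean. Take a gene expressed at 1 in tumour and 16 in normal tissue. A real mixture with 40% normal RNA contains 7 units, but her calculation gives about 3. If the gene is instead 16 in tumour and 1 in normal, the real mixture contains 10 and she calculates about 5.3. She therefore understates both how quickly normal transcripts appear and how well tumour transcripts persist.

Differences this large are plausible for PAM50 genes, so errors of around one log2 unit could move the switching points appreciably, and fixed centring won't remove them. In luminal tumours, KRT5, KRT14, KRT17 and SFRP1 would rise sooner than she predicts, favouring an earlier normal-like call. Conversely, strong ERBB2 or proliferation signals would survive dilution better, so some tumours could hold their subtype longer.

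She could conclude only that most calls survive a 40% interpolation towards normal in log space, which does not establish that specimens tolerate 40% normal RNA. Fortunately, the common reference lets her fix this with the same data. For tumour RNA fraction p and normalised log2 ratios T and N, she should calculate log2(p × 2^T + (1 − p) × 2^N), then apply the fixed centring and classify again. She should report those thresholds by subtype, ideally checking a few with physical RNA mixtures.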